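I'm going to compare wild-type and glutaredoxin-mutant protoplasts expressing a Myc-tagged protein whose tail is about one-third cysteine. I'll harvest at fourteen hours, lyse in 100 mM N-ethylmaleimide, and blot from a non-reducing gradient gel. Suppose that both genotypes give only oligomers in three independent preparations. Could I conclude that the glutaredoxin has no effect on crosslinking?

Most reviewers would ask about disulfides forming during extraction, but your thiol block addresses that.

My concern is that full marks on this test may be too easy to earn. An outcome that needs only a little of something cannot distinguish a little from a lot. Yeast with a splicing defect can grow on selective plates despite making much less of the required enzyme, because growth takes so little.

Staying in an oligomer is your equivalent of growing, and probably takes just one disulfide. The mutant could carry many more, and you would wrongly dismiss the glutaredoxin.

So two entirely oligomeric lanes would be uninformative, since a difference may emerge only on partial reduction. Divide each lysate among 0, 1, 4, 10 and 30% β-mercaptoethanol as a first attempt, keeping protein and heating equal. Include the high doses, as the customary 4% can leave such a protein partly linked. Find where wild type shows both forms, and repeat there. If the mutant consistently retains more oligomer, report greater resistance to reductant, which is indirect evidence of more crosslinking.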